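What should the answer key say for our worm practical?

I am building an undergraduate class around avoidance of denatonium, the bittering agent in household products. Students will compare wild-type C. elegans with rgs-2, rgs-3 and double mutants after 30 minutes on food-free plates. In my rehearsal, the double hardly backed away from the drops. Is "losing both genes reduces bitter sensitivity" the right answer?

Best answer: That could be backwards. With quinine, the single mutants go from unresponsive to hypersensitive after roughly half an hour without food, but the double takes 45–60 minutes. Giving everyone the same wait can catch the double before its switch.

Denatonium may behave differently, so rehearse again with separate batches of every strain at 10, 30, 45 and 60 minutes. Include wild type, buffer, and weak and strong doses each time. Plot each mutant's responding fraction minus that time's wild-type fraction, going longer if it keeps climbing. Write your key from those curves.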